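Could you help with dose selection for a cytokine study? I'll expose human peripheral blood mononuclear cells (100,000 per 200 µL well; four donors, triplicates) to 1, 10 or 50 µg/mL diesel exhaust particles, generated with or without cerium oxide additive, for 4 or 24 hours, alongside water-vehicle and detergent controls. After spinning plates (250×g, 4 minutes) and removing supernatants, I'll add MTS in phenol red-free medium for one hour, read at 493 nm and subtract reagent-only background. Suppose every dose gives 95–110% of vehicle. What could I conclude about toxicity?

MTS was developed for metabolically active cell lines exposed to soluble compounds. It assumes that formazan supplies nearly all the absorbance above background and that formazan tracks live cell number. Here you have weakly reducing primary cells and a black, insoluble material.

The particles will settle, stick to cells and spin down with them, so removing supernatant leaves many in the light path. Your top dose is 10 µg per well, roughly 30 µg/cm². Depending on clumping and retention, that could add roughly a tenth to several tenths of an absorbance unit. One hour with 100,000 resting PBMCs may itself give only about 0.1–0.3. Soot could therefore replace much of the signal lost through cell death. Neither the reagent blank nor a particle-free detergent control would reveal this. The effect should be small at 1 µg/mL but could matter at 10.

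Activated survivors might also reduce more MTS, though I'd expect that to matter less. Separately, monocytes take up most of the particles and produce many of your cytokines, yet are a minority whose loss could barely shift the total.

You couldn't conclude that all doses are non-toxic, or that the two fuels are equivalent. Gross toxicity at 1 µg/mL would be unlikely, but a flat reading at higher doses could conceal substantial death. Transfer the developed MTS supernatant to a fresh plate after a hard spin, include cell-free and detergent-killed wells at each particle dose, and confirm your chosen doses by live/dead flow cytometry with CD14 and counting beads.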